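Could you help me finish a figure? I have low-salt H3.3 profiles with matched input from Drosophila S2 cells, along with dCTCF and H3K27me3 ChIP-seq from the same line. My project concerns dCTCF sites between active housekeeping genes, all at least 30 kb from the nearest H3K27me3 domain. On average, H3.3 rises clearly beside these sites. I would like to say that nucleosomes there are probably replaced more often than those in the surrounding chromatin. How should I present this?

Your reading is reasonable, and the standard analysis will do. H3.3 generally follows nucleosome turnover across the genome. The exception to remember with dCTCF arises at the edges of H3K27me3 domains, where low-salt H3.3 peaks even though metabolic labeling of new histones shows less turnover than in adjacent chromatin. Your sites are at least 30 kb from any such edge, and dCTCF sites away from boundaries do not show that reversal.

1. Normalize H3.3 to its matched input in each replicate.
2. Center the profiles on the dCTCF summits and average them over a few kilobases on either side.
3. Compare the peak with its flanks, resampling sites to obtain a confidence interval.
4. Add a heatmap so that readers can see whether a few strong sites dominate the mean.

You can then write that H3.3 is enriched around these sites, consistent with faster nucleosome replacement. Identify H3.3 as the proxy you used, apply the statement to the group average, and give the distance criterion in the legend.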